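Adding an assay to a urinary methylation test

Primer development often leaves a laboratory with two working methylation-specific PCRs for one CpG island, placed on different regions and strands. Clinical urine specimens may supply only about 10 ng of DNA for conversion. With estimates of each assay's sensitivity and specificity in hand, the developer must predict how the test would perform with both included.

Expect the assays to detect substantially different patients. Although methylation usually spans the island, they draw on separate, scarce templates, even in urine collected after a rectal exam. Assuming heavy overlap can miss around half of the added detections.

For positive rates p and q, with p the larger, independence adds q(1 − p). Discount this modestly for shared shedding and forecast p + 0.7q(1 − p). Two sensitivities of 25% thus give about 38%. Calculate the control rate likewise, as false positives also accrue. The coefficient is provisional and depends on the pair, so confirm it with clinical specimens.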